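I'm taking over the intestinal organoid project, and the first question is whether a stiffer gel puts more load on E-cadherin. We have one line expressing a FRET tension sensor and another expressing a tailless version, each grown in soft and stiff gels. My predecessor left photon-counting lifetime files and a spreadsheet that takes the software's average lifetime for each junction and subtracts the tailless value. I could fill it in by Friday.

That spreadsheet makes two assumptions I haven't tested.

The bigger one is that tailless behaves like an unloaded sensor. Losing an anchor normally means more FRET and a shorter lifetime, and I expect that for cadherin. Still, two nuclear envelope controls run the other way in mouse embryos. The evidence is narrow and unexplained, so only our own organoids can settle it here.

I'll look for tailless at the junctions, check that it reads the same across gels and regions, and see whether its mean falls below the sensor's. I'll add a donor-only line, which ought to top both. Then I'll run Rho-kinase inhibitor against vehicle. The sensor should drop towards tailless, though perhaps only partway. Subtraction is justified only if all of this holds.

The other assumption is that every photon comes from the donor. Organoids autofluoresce, and differing amounts could mimic a stiffness effect. I'll fit two exponentials to each entire field, lock the fast lifetime and instrument response, refit the junctions and enter just the slow lifetime. My answer will be stiff versus soft within the sensor line, across independent cultures.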